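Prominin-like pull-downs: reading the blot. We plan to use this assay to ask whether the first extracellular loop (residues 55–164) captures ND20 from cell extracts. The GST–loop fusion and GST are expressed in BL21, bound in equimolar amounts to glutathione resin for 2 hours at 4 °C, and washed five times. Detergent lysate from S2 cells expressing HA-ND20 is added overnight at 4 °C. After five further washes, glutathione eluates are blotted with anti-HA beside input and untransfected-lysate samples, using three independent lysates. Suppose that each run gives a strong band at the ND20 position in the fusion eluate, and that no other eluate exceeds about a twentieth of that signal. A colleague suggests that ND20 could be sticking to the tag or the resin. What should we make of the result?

If ND20 were sticking to the tag or resin, I'd expect it in the GST eluate, which had the same resin, equimolar GST and the same lysate and washes. That lane has at most a twentieth of the signal in all three runs. Background binding would need to be about twentyfold higher on the fusion beads, far beyond plausible loading differences. The untransfected samples also exclude anti-HA recognising the bait or a bacterial contaminant.

What could still mislead me with those controls clean? A loop made in BL21 lacks glycosylation and may not fold natively, so it could present a sticky surface that GST lacks. Nothing here points to that, though, and it would still be capture by the loop. It limits how far I'd extrapolate to the full-length protein without changing the answer to the question posed.

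I'd conclude that residues 55–164, as a recombinant fusion, reproducibly capture HA-ND20 from S2 extracts, and that tag or resin binding doesn't explain the result. I'd report it in those terms, leaving direct binding and association in intact cells as separate questions.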